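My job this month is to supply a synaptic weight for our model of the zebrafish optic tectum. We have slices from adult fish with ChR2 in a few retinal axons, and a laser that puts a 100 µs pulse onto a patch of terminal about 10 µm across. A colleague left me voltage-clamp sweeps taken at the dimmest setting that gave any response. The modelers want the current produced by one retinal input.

The model needs what a normal spike would release, and I cannot assume that the dimmest flash reproduces it. Direct terminal illumination need not be all-or-none. Close to threshold, I might be seeing single quanta with long, scattered delays, which would make my weight less than half of what it should be.

I do not know whether fish terminals do this. Support is limited and inconsistent between labs, so I will test it by comparing dim-flash events with miniatures and with responses to brighter flashes.

That means fresh recordings, each terminal getting an ascending energy series of 80–100 sweeps per setting. I should score events out to at least 10 ms. Once successes stop growing, failures stop falling and latency is steady, I have reached the plateau. The mean success at its low end is the number to hand over.

My colleague presumably dimmed the laser to exclude neighbors. I can achieve that by keeping the spot small and showing, at the plateau setting, that moving it about one width loses the response.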